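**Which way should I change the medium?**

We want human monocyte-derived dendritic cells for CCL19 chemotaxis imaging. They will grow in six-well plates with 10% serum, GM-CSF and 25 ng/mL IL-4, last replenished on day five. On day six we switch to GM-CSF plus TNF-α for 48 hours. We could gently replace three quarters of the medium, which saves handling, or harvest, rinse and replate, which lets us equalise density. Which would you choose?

**Best answer**

The options also differ in how much of the old medium survives. That matters whenever yesterday's growth factor works against today's stimulus, because receptors can respond to a small fraction of the customary dose.

IL-4 works against TNF-α in these cells, lowering CCR7, chemotaxis and the ability to stimulate T cells. Leaving a quarter of the medium could leave about 6 ng/mL, less whatever has been consumed, and CCR7 is known to fall at just 1 ng/mL. You would probably film fewer cells following the gradient and underestimate what they can do. A CD83 stain could miss the problem, since IL-4 favours CD83-positive cells that lack CCR7.

Take the second option, and make the rinse thorough enough to clear the IL-4. Recover the floating cells along with the rest, spin, discard the spent medium, and do two or three large-volume washes in cytokine-free RPMI. Count after washing, then replate in fresh RPMI with 10% serum, supplemented only with GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL.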